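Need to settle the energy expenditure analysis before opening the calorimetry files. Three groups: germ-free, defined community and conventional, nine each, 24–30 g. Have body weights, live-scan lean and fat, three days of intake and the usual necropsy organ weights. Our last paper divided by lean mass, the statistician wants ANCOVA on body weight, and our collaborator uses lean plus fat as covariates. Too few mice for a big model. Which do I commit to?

I'd commit to ANCOVA with group as the factor and one covariate: body weight minus caecal contents. A germ-free caecum can hold several grams of inert material, which inflates body weight. Leave scanned fat out, because the scanner can read a variable share of those contents as fat. Dissected fat pads, if you weighed them, are the better measure of adiposity.

- Use full minus empty caecal weight, or subtract the full caecum if that's all you recorded. Without either, use live-scan lean mass, which the caecum seems to affect fairly evenly across groups.
- Model mean daily expenditure after acclimation, check that slopes are roughly parallel, and report adjusted differences with confidence intervals.
- Prespecify lean mass as the covariate in a sensitivity analysis, especially useful if adiposity differs, and show the uncorrected body weight analysis for comparison.

Avoid dividing by lean mass, since expenditure doesn't scale proportionally. Analyse intake separately, and send the statistician a dated plan before opening the files.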